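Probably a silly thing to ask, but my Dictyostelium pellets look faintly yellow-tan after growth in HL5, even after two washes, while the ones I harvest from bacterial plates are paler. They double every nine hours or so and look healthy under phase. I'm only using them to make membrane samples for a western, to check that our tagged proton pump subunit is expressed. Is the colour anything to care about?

No, a faint yellow-tan pellet is normal for cells grown in HL5. They drink the medium continuously, so its coloured components end up inside their endosomes, where washing cannot reach. Cells grown on bacteria haven't been taking it up and look paler.

A nine-hour doubling time and a healthy appearance are just what you want, and the colour won't affect your western, so carry on with the membrane prep.

Keep everything cold with protease inhibitors, as Dictyostelium lysates are rich in proteases, and run untagged cells alongside. If your subunit is one of the membrane-spanning ones, warm it in sample buffer at 37 °C for 15 to 30 minutes, since boiling can aggregate it and make it look unexpressed.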